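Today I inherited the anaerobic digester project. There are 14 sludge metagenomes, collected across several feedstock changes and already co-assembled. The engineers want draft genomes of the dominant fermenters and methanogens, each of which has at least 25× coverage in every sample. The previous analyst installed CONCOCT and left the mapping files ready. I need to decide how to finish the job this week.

I'll build a coverage table with 14 separate columns and run CONCOCT as planned, since differences between samples help it distinguish genomes. Its log transform and pseudocounts can mislead when a budget is spread so thinly that coverage approaches zero. That would call for fewer, deeper samples or a multinomial model of raw counts. My targets never fall below 25×, so neither change is needed. Binner performance varies between labs' datasets, so I'll finish with the usual single-copy gene check of completeness and contamination.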